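A seaweed chemist naturally assumes that, since calcium precipitates alginate, the pellet's weight gives the alginate yield. From mild extracts, however, calcium brings down much else, including other polysaccharides. An unselective measurement has been given a selective name, and the yield comes out too high.

**Exercise**

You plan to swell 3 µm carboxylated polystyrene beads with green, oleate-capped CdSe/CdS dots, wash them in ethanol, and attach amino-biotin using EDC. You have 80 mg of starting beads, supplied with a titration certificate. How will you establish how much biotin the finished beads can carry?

**Solution**

Titration, like weighing, lumps contributors together. Its total corresponds to the pellet, and the couplable carboxyls to the alginate. The extras are groups that protons reach but amines cannot, apparently including some from oleate. You would therefore expect too much biotin.

Unlike the seaweed case, the wanted component also shrinks. The dots collect at the surface, probably blocking carboxyls, and capacity can fall to a third while the titration value rises. Neither titration nor dot-free beads will serve.

Measure the loaded beads themselves. Activate 5 mg with excess EDC/sulfo-NHS at pH 5 for an hour, then couple a saturating dose of the cleavable amine N-APPA overnight at pH 8. Wash, cleave with 4 mM TCEP for 45 minutes, pellet and wash twice. Read the released 2-thiopyridone in the pooled supernatants at 343 nm (ε = 8,000 M⁻¹cm⁻¹).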